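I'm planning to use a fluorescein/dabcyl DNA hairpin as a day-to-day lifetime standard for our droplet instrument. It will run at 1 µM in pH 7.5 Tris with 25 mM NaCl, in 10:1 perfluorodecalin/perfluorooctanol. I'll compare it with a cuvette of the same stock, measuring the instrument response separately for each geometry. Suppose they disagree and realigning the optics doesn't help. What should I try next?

**Best answer:** The obvious suspect would be a different instrument response in the chip, but you are already measuring that for each geometry.

Consider instead whether the standard itself stays the same. A reference material is only dependable in surroundings where it has been validated. Dispersing it into very small volumes exposes it to far more surface, and its properties may then depend on details of the solution that never mattered before. Adjusting the instrument can't correct a change in the sample.

Your hairpin has this weakness. In that oil mixture, low salt distorts its decay, probably through some interaction with the interface, though the mechanism hasn't been resolved. At 25 mM NaCl you might condemn a healthy instrument, or calculate a correction that biases every later measurement. The direction of that bias can't be assumed. Nor would varying the salt in a cuvette expose it, since the decay there doesn't respond.

Raise the salt, which removes the distortion, and preferably do so before your first run. Prepare the standard in 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2, using that buffer for any other aqueous inlet too. Repeat the comparison, bearing in mind that hairpin lifetimes can differ by 10–20% even under matching conditions. Check for an unchanged decay at several channel positions. If disagreement persists, step the salt up in both formats, and after that try a better-passivating surfactant.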